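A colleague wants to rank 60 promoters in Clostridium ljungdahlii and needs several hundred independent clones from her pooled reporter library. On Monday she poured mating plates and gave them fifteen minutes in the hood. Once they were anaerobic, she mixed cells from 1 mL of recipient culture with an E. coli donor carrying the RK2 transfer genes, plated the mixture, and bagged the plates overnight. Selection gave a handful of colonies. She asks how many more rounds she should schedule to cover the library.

She should switch to well-dried plates and far more cells before scheduling any rounds. Transfer needs sustained contact between donor and recipient, and wet matings yield poorly. Dry agar probably draws off the liquid and holds the cells together. Fifteen minutes in a hood dries little beyond the surface, and the bag keeps the remaining water in. Her culture was also about forty times too small for a process that reaches only a couple of recipients per million. Repeating it would probably leave many promoters missing from the ranking.

1. Pour rich, antibiotic-free 1.5% agar. Age the plates for two weeks, or keep them unsealed and inverted at 37 °C for one to two days. Make them anaerobic before use.
2. Harvest about 40 mL of recipient at OD600 0.2–0.3 and 40 mL of donor at 0.2–0.5 per mating. Her donor needs no helper.
3. Wash the donor in anaerobic medium and resuspend it in about 100 µL. Loosen the recipient pellet in its residual liquid and combine them, staying as near 100 µL as possible.
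4. Spread the mixture and incubate it anaerobically, unbagged, at 37 °C for 12–20 hours. It should dry completely.
5. Scrape the cells into 2–3 mL of medium and embed them in selective medium with 1.5% low-melting agarose at about 37 °C, since new transconjugants can struggle on surfaces. Allow three to seven days.
6. Recover plasmids from several clones into E. coli and digest them to confirm intact transfer.

The evidence for drying is narrow, and the cell amounts are only working values. She can check by dividing one mixture between fresh and dried plates at two volumes, with equal cell numbers, in triplicate, and comparing transconjugants per recipient. If yields remain poor, she should check the replicon, favouring pCB102 over pIM13. The number of matings to schedule is then her clone target divided by the improved yield per full-sized mating.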